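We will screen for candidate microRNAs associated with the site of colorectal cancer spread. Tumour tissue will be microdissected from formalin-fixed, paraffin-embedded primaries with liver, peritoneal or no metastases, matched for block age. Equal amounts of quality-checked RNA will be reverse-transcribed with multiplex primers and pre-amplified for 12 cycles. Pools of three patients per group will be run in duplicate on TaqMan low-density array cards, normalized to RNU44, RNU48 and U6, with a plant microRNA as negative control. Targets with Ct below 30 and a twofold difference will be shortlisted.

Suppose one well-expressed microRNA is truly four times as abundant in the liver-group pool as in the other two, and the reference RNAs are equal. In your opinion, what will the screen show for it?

Let's turn the abundance into cycles: fourfold means about two cycles earlier, while our twofold cutoff needs one. To lose this hit, something must shift the liver pool by a full cycle relative to the others.

Could the card format do that? Multiplex reverse transcription, pre-amplification and tiny wells can favour some assays over others. But we compare the same sequence with the same primers in every pool, so that bias largely cancels. Random sampling would not cancel, but it chiefly troubles scarce targets, and ours is well expressed. Twelve pre-amplification cycles should also stay below plateau. Even at 90% PCR efficiency, fourfold gives about 2.2 cycles.

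What else differs between pools? Fixation damage can affect the longer reference RNAs more than microRNAs, so normalization need not remove it. Here, though, block ages are matched, RNA is quality-checked and the references are equal, leaving little room for a twofold error.

We should therefore see this microRNA cross threshold about two cycles earlier in the liver pool, comfortably below Ct 30, giving a ΔΔCt near −2 against both other groups. It will read as roughly fourfold higher and be shortlisted. Individual assays can then show whether all three patients share the increase.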